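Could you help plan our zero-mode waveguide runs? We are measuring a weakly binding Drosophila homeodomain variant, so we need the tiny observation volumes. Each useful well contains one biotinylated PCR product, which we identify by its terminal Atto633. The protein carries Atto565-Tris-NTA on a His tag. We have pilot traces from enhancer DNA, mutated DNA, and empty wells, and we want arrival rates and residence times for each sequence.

Most people would begin by subtracting the pulse rate in empty wells. That accounts for sticking to the well, but empty wells also lack Atto633, which reportedly attracts your protein's label. Such pulses would occur only in DNA-containing wells and pass as binding. Bleaching is no guarantee, because the dye's remnants stay there.

Plan to remove the dye once it has identified the wells. Build an NdeI site about six bases from the labeled primer's 5′ end, and check that both templates cut only there, well clear of the footprint. Map occupied wells under gentle illumination. Digest on the chip in the dark, choosing the duration from a pilot against a no-enzyme control, since enzyme access may differ in waveguides. Wash thoroughly, reimage, and reject wells that remain red. Then record as you add protein, scoring the saved wells. Stain a spare chip to verify DNA retention.

The report is qualitative and concerns a different surface. Compare cut and uncut mutant DNA with labeled protein and with free label, and drop the digestion if they agree.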